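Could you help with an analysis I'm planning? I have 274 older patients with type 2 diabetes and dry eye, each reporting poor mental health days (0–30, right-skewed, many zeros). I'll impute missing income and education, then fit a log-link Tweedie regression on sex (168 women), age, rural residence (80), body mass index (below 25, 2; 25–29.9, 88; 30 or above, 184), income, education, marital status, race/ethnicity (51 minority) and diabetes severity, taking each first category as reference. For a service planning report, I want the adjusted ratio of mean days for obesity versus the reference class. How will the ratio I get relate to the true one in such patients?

It helps to follow the reported days through to your final ratio. Each patient recalls a number, with some rounding, which should affect the BMI classes fairly similarly. Imputation then fills in income and education but adds no outcomes. The Tweedie model accommodates zeros and skew, and finally divides the adjusted mean for 184 patients with obesity by the adjusted mean for your reference class. That class contains two people. The 88 overweight patients help estimate the covariate effects but contribute almost nothing to this denominator.

How much can two answers move it? Suppose, for illustration, that the obesity group averages five days. If your two reference patients report 0 and 1, the crude ratio is 10. If they report 0 and 30, it is 0.33. Both pairs are ordinary for this outcome, and that spread dwarfs any plausible effect of obesity. Because a skewed outcome usually falls below its mean, two patients will more often understate the denominator and inflate the ratio.

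They could also both report zero. If roughly half to two thirds of such patients do, that happens about 25% to 45% of the time. There is then no finite estimate, although the software may print an enormous one. Residuals can look fine because the model fits those two patients with their own parameter, and robust standard errors can be misleadingly small.

Your ratio will therefore say almost nothing about the true one. It could be several-fold off in either direction, more likely too high, and shouldn't guide service planning. Use BMI 25–29.9 as the reference, or merge the lower classes and compare 184 patients with 90, labelling the result as obesity versus BMI below 30. Continuous BMI is also reasonable within the observed range. A comparison with BMI below 25 needs many more patients in that class.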